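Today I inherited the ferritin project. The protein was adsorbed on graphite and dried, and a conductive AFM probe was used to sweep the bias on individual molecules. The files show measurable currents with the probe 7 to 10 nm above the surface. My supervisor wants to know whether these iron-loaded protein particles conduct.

These curves arise from all the current passing between probe and graphite, whether it goes through the protein or leaks by another route. Direct tunnelling dies within a couple of nanometres, but leakage of uncertain origin can persist to around 20 nm, and drying does not exclude it. My ferritin sits inside that range. Other instruments show hardly any current through just 2–6 nm, so the evidence is mixed and I have to test ours.

I will put insulating vaterite and conducting gold particles on graphite, covering heights from a few nanometres to beyond 20 nm, and match the drying, probe type and settings. At each point I will subtract the graphite's z position from the contacting probe's position, then plot the zero-bias slope against that gap.

The threshold is where vaterite becomes indistinguishable from noise while gold still conducts strongly. If ferritin lies above it, I can assign its slope to the particle. Otherwise, I will write that the current cannot be separated from leakage, leaving open whether ferritin conducts.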